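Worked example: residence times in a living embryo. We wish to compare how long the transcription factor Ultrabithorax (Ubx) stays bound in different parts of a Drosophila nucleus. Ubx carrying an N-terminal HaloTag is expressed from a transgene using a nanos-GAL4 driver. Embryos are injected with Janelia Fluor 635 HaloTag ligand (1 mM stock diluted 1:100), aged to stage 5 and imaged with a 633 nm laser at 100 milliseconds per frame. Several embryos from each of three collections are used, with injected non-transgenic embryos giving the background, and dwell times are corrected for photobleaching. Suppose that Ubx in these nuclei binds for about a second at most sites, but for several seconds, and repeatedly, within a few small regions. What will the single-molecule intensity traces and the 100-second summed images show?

At 100 milliseconds per frame, freely diffusing Ubx smears into a haze, while a molecule held on chromatin appears as a spot. JF635 brightens greatly on binding HaloTag, so free dye adds little background. A one-second stay spans about ten frames and a stay of several seconds spans a few dozen, which are easy to tell apart.

One concern is that bleaching could cut long events short, since your correction repairs the dwell-time distribution but not individual traces. The dye would have to last only a second or two to erase the difference, and JF635 should usually outlast that at moderate power. Expect some shortening of the longest events.

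Overlapping molecules could also mimic long stays. However, your 10 µM ligand is diluted by roughly tens of times in the embryo, and early bleaching thins the visible population further. Crowding would also reveal itself as stacked intensity steps. Finally, movement could blur the sums, but stage 5 nuclei have stopped dividing, and displacements of roughly a few hundred nanometres would broaden the regions without erasing them.

At most positions, then, your traces should sit at baseline, with occasional abrupt steps up to single-molecule brightness that last about a second. Within the special regions, you should see plateaus of similar height lasting several seconds and recurring through the recording, with an occasional double step. Individual durations will scatter widely, but the corrected distribution there will have a clearly longer tail.

The 100-second sums should show a few small bright patches against a dimmer, fairly even nuclear signal, with no comparable patches in the non-transgenic embryos. Summed brightness reflects both the frequency and the length of binding, so a region visited three times as often for four times as long would collect about twelve times the bound signal, before background. Use the sums to locate the regions and the traces to measure residence times.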